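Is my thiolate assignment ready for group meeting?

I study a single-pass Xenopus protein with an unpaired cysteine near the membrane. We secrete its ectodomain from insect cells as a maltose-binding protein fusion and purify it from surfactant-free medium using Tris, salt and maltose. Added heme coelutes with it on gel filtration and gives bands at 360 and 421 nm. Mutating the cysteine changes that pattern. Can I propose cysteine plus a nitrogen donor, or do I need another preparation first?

A hasty answer would see "single-pass protein" and wrongly send you off to repurify it in two detergents. That precaution belongs to fragments extracted from membranes, where detergent can strip away a ligand although heme remains attached. Your ectodomain was secreted and purified without detergent, so go ahead with the preparation you have.

Bands near 360 and 421 nm suggest ferric heme with a thiolate and a nitrogen donor. Coelution supports binding to the protein, and the mutant's altered spectrum supports a role for that cysteine. For your slide, subtract the matching buffer and overlay the wild type and mutant at equal heme concentrations, so people can compare shapes. Do not worry if the mutant retains heme, since ligand mutants can.

Present cysteine plus a nitrogen donor as your working assignment. Next, confirm the thiolate by electron paramagnetic resonance and mutate candidate histidines to look for its partner, which absorbance alone cannot identify. Label the result as applying to the soluble ectodomain, because you have not measured the full-length protein in its membrane.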